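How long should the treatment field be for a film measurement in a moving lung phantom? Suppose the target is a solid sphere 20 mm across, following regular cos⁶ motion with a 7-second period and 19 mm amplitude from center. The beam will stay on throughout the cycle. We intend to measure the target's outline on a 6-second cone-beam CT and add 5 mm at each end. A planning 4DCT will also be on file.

A sphere of diameter d and amplitude A sweeps a length d + 2A. With margin m at each end, the field must cover

L = d + 2A + 2m = 20 + 38 + 10 = 68 mm.

The image must therefore show the whole path. Displacement from exhale follows z = 2A cos⁶(πt/T), where T is the period. Solving z > A shows that the sphere spends only about 30% of each cycle in the inhale half, and this scan samples less than one cycle.

That sparse sampling is probably why fast-scan envelopes can collapse under such motion, although the formula cannot predict the resulting contour. Collapse is known for this kind of sphere on Ethos HyperSight and is a risk on other scanners. A nearly sphere-sized outline would give a field little longer than 30 mm, roughly half the required length.

Instead, scan for about 60 seconds, threshold at −600 HU, and edit at level −375 HU and width 625 HU. Register on the phantom body and confirm the length against the 4DCT maximum intensity projection. Cover the full 68 mm, and never shorten it on the fast scan alone.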